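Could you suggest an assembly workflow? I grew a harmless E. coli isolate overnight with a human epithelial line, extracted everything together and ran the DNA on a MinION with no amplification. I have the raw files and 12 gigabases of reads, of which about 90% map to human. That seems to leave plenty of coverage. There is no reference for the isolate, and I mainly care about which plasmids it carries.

Filter your unmapped reads for Dam methylation before assembling. Much of that remaining tenth may be human repeats or poor reads, which can knot the graph and create spurious plasmids. E. coli methylates adenine at Dam sites and human cells do not, so each read carries its own evidence of origin. Rerun the basecaller with a 6-methyladenine model, keeping the modification tags. Take reads with three or more confident Dam calls, at least half positive. That is only a starting rule, so check that it rejects virtually all your human reads, then recompute coverage and assemble.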